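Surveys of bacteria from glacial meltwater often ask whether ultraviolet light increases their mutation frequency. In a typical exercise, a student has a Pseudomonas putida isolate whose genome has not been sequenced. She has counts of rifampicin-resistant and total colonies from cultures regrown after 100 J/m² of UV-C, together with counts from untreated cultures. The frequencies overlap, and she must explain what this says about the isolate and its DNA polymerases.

Mutant counts record only the descendants of cells that survived irradiation. Severe killing can therefore pass unnoticed, and it probably explains why some pseudomonads appear unresponsive at 100 J/m² yet show roughly five- to sixtyfold induction near 5 J/m². Even multiple Pol V operons do not rule out such sensitivity. The student's result is inconclusive and supports no statement about polymerases.

To resolve it, she distributes independent mid-exponential cultures over 0, 2, 5, 10, 20 and 100 J/m² under identical conditions of medium, density and depth. Controls possessing and lacking Pol V run in parallel. She samples each suspension for survival at once and regrows the rest overnight in darkness. The median fraction of viable cells that are resistant, divided by the untreated median, gives induction, which she evaluates with multiplicity-corrected rank tests.

Too few strains have been examined to name an optimal dose, so she adds smaller ones if her lowest is the most mutagenic or remains highly lethal. She may report "not detected" only once well-survived low doses also show no increase.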